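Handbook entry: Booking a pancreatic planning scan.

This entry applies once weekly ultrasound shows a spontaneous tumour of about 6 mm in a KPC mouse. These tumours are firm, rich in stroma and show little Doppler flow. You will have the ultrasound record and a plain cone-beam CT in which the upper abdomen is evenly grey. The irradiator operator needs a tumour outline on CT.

Low Doppler flow suggests poor immediate delivery, but leaves slow accumulation possible.

1. Inject Fenestra LC intravenously at the supplier's dose, because this liver agent also collects in KPC tumours.
2. Wait 24 hours, because one-hour images mainly show vessels.
3. Outline the whole mottled mass, because some parts match liver while others stay as dim as kidney.
4. Look before redosing, because contrast can persist for at least six days.
5. Confirm the position by ultrasound, because the supporting evidence is limited and qualitative.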